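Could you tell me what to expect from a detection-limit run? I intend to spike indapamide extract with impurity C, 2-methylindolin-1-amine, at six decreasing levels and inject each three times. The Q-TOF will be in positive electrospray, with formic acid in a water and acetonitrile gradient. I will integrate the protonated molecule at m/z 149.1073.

Your calculation allows for protonation alone, but a step meant to do one reaction often does another when offered a susceptible group. In certain sequencing preparations, for instance, the primer gives rise to false RNA tags, possibly because the copying enzyme acts on it as well.

Your susceptible group is the readily oxidised aminoindoline, and the second reaction may occur in the source, although nobody has excluded the solution. I expect small peaks and a needlessly poor detection limit, with most of the signal outside your window.

Experience with this compound is narrow, but its main ion is [M+H−2H]⁺, 2.0157 Da lower. Inject fresh standard in full scan at low collision energy to confirm this on your instrument. Then use 147.0917 ± 0.003, without requiring the weak supporting 149.1073 in your lowest spikes. The protonated degradant 2-methylindol-1-amine has the same formula as that main ion, so establish identity by retention time, preferably with both standards.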